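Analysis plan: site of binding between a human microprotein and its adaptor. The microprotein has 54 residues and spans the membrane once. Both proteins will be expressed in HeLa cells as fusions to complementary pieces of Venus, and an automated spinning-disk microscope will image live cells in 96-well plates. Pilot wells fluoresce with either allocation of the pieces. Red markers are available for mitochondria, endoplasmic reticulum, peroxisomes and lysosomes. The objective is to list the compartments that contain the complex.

Both fragment allocations will be imaged with all four markers, giving eight core conditions. Neither will be dropped for its tag size or lower brightness, because a fragment can block delivery to one compartment while the complex fluoresces well in another. Imaging more cells cannot correct that bias.

The eight conditions will be repeated with the microprotein tagged at its opposite terminus, and across a plasmid dilution series extending to the lowest detectable signal. Both changes can alter localization. Every plate will include negative and single-fluorophore controls.

Pearson and thresholded Manders coefficients will be calculated, with Costes randomization, in three independent transfections. Results will never be pooled across allocation, terminus or dose, since averaging could conceal a compartment reached in only one condition.

Every configuration will be reported, and no compartment will be excluded on a single one. Where they conflict, we will mutate the suspected targeting signal while tagging the other end. Loss of the same compartment will support masking. Confirmation will be sought by immunostaining untagged microprotein.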